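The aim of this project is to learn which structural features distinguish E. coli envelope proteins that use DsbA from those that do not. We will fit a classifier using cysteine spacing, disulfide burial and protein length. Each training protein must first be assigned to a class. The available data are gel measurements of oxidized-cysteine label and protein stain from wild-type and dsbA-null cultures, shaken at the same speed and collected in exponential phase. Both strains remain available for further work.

Class assignment will wait for oxygen-limited measurements. Under aeration, certain substrates become oxidized even when DsbA is missing. The existing data would place them among the negatives, and the classifier could learn ease of background oxidation instead of use of DsbA.

**Cultures.** Both strains will grow at 37 °C in MOPS-glucose in completely filled, sealed 15 mL screw-cap tubes, with a concurrent aerated pair for every replicate. We will pilot an unshaken start at OD600 0.01–0.02, so that most protein is synthesized after oxygen declines. Only spare tubes will be opened for monitoring.

**Sampling.** At OD600 0.4, or before any earlier plateau, 1.8 mL will go directly into 200 µL of ice-cold 100% (w/v) trichloroacetic acid for at least 20 minutes on ice. Thiol blocking, reduction, labeling and electrophoresis will follow.

**Scoring.** Both signals will be referenced to EF-Tu, GapA, AhpC and GroEL, because total label itself depends on DsbA. For each oxygen condition, we will calculate:

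R = (wild-type label/stain) / (mutant label/stain)

**Acceptance.** OmpA must be oxidized in the wild type and markedly more reduced in the sealed mutant than in the aerated mutant. Failure will prompt checks for air pockets, medium oxidants and oxidation during processing.

**Classes.** Envelope proteins with conserved cysteine pairs and a reproducible R of at least 1.5 in either condition will be candidate positives. Those unchanged in both will be provisional negatives. Proteins that disappear in the mutant will be examined separately as possibly degraded substrates.

**Modeling.** We will fit these classes, refit using aerated assignments alone, and report which features change.

**Scope.** Support for the oxygen effect is narrow, and direct oxidation by air is inferred. Filled tubes are not strictly anaerobic and also shift metabolism, so predictions will not be presented as requirements for DsbA in air.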